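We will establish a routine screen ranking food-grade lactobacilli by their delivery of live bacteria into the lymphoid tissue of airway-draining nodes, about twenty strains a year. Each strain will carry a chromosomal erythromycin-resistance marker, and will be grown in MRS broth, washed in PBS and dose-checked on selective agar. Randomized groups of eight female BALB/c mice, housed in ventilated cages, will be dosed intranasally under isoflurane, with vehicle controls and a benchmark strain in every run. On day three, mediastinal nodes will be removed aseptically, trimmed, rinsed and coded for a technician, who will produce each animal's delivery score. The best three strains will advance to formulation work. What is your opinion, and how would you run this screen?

The step still undefined is how the technician turns a node into a score. The obvious choice is to homogenize it and plate on erythromycin MRS agar, so I have considered what that count would contain.

Isoflurane suppresses airway reflexes and slows ciliary clearance, but this helps the dose reach the lung and applies to every group. Resistant resident bacteria should show up in vehicle controls. PBS washing may stress strains differently, but your dose check measures the survivors. Chains and clumps make colonies an imperfect cell count, although expressing recovery against the plated dose partly offsets that.

Trimming and rinsing need more thought. They remove fat and surface contamination, so the specimen appears to be pure lymphoid tissue, but the capsule stays on and encloses the lymph sinuses. Bacteria arriving in lymph enter the subcapsular and medullary sinuses, where they can lodge or be captured by macrophages without reaching the follicles or T-cell zone. Rinsing cannot remove them, and homogenizing mixes them with those that did get through.

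This need not be a constant background. Lactobacilli differ in aggregation, surface polysaccharide and resistance to phagocytic killing, so a strain that survives well in the sinuses could outrank one that dendritic cells carry into the tissue. A benchmark cannot correct for that, and gentamicin treatment would spare bacteria inside sinus macrophages.

I would keep the dosing design and score viable counts per node, normalized to dose, with one addition before choosing the three winners. In extra mice given the leading strains and benchmark, section the nodes, stain for the bacteria and the sinus boundaries using LYVE-1 and CD169, and advance the strains that combine high counts with bacteria beyond the sinuses. Staining does not prove those particular cells are alive, so the evidence remains indirect. I am fairly sure plating alone cannot establish location, though less sure how much the ranking would change.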